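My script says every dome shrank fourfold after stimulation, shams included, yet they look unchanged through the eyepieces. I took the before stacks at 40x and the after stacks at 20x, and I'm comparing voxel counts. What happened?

Your domes almost certainly didn't shrink. With the same camera or scan settings, a 20x pixel is twice as wide and covers four times the area, so the same dome occupies a quarter as many voxels at the same z-step.

1. Read the pixel size and z-step from each original file, using Image > Properties in Fiji.
2. Multiply each count by pixel width, pixel height and z-step to get cubic micrometers.
3. Check that the shams now give after/before ratios near one.

Any remaining offset could reflect segmentation differences or axial distortion, especially if one objective was air and the other immersion. Treat small changes cautiously and compare them against the shams. Next time, use the same objective and settings throughout.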